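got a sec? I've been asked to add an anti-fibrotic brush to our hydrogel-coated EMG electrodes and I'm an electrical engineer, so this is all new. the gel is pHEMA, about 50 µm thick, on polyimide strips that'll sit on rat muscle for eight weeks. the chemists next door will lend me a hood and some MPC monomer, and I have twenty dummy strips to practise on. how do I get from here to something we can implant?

I'd grow the MPC brush by ARGET ATRP, a copper-catalysed method that tolerates a little air. Have a chemist supervise step 2, since the reagent is corrosive and reacts violently with water.

1. Soak three dummies in the solvents below, then saline. Peeling from the polyimide is your main risk.
2. Attach initiator by dipping dried strips in 50 mM 2-bromoisobutyryl bromide and 55 mM triethylamine in dry hexane for five minutes. Hexane barely swells pHEMA, keeping the reaction near the surface. Rinse thoroughly.
3. Prepare 0.5 M MPC, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 0.5 mM copper(II) bromide and 2 mM TPMA ligand in 1:1 methanol and water. The bromoisobutyrate is free initiator, limiting chains to about ten units, since thick brushes can roughen a gel and worsen fibrosis. Add strips, bubble nitrogen for 20 minutes, add ascorbic acid to 2 mM and seal. Try 30, 60 and 120 minutes, three strips each, plus two that skipped step 2.
4. Wash in EDTA, then saline for three days.
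5. Confirm phosphorus by XPS and look for reduced fluorescent protein adsorption. Wetting may barely change. Choose the shortest time that grafts and is no rougher than bare gel by optical profilometry.
6. Use the remaining six for sterilization, bending and eight weeks in 37 °C saline, tracking peeling and, on working electrodes, impedance from 10 Hz to 1 kHz.

Check copper, endotoxin and cytotoxicity before implanting, and include brush-free controls, since the benefit on muscle is uncertain. If the gel lifts, mix MPC into the original pHEMA recipe instead, starting near 10 mol%.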